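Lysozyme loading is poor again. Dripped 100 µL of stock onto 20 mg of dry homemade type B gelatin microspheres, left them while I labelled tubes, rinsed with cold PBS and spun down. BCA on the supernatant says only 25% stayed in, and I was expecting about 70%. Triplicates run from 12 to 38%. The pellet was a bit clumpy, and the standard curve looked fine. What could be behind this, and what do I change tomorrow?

My best bet is uneven wetting and too short a soak, given the clumps and scatter. Tomorrow I'll change these things:

1. I'll spread the powder, distribute the drops evenly and leave it sealed overnight at 4 °C. If free liquid remains, I'll use less volume next time.
2. I'll load in dilute buffer near pH 7 and compare water and PBS rinses, since salt weakens lysozyme's binding to type B gelatin.
3. I'll run beads without lysozyme, because leached gelatin reacts in BCA and makes loading look low.

A high blank implicates the assay, better retention with water implicates salt, and tighter triplicates implicate wetting. If the blank is high, I'll measure lysozyme by activity. If loading stays low, I'll halve the dose to check for saturation.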